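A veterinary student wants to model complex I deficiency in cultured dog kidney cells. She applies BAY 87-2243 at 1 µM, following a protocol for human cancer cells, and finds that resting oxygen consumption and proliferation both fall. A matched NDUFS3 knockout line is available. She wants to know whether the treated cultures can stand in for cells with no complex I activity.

The usual practice is to borrow a dose and accept reduced respiration or growth as confirmation, but partial inhibition produces both.

**Question 1. Why might her dose be inadequate?**

The requirement for this compound can differ around twentyfold between cell models. Binding-site differences may contribute, but that explanation is unproven, and human or mouse values cannot settle what dog cells need.

**Question 2. How should she find the right concentration?**

She should test a broad series, following baseline readings with drug, oligomycin, independently titrated FCCP, and rotenone/antimycin A. Residual capacity equals the treated FCCP rate divided by the vehicle FCCP rate, each minus its rotenone/antimycin rate. She needs the first concentration at which this approaches zero, even if resting respiration disappears earlier.

**Question 3. Would needing 20 µM make the treatment nonspecific?**

The number alone cannot tell her. She should grow both genotypes with drug or vehicle for 72 hours, supplemented with pyruvate and uridine. Slowing confined to parental cells supports specificity, whereas slowing in knockouts reveals another target.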